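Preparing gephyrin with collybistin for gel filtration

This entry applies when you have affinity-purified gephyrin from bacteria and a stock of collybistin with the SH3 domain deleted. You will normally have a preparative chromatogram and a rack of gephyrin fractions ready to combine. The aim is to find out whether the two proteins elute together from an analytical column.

1. Pool the fractions near 1.2 MDa separately from the trimers. These higher oligomers assemble without additives, so discarding them can decide the outcome.
2. Mix each pool with collybistin, with and without Folch brain lipids in dodecyl maltoside, at about 17 µM per protein and lipid. Trimers need lipid despite the SH3 deletion.
3. Chill for 30 minutes, centrifuge, and run Superose 6. Check the void for both proteins, expecting most from higher oligomers with lipid.
4. Repeat with each protein alone, because lipid also changes collybistin's elution.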